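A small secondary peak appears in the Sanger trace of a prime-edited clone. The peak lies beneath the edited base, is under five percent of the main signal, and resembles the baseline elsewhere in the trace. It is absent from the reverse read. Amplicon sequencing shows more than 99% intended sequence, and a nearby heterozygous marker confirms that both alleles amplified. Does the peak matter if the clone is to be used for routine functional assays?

No, the peak does not matter, and the clone is suitable for routine functional assays. A signal below five percent that resembles the surrounding baseline and appears in only one direction is ordinary Sanger noise.

The other results settle the concerns that a real secondary peak would raise:

1. A retained unedited allele would contribute about half the reads in a diploid line, or a quarter to a third with three or four copies. It would also appear in both Sanger directions.

2. A meaningful population of unedited cells would show up in the amplicon data, which are more sensitive than Sanger sequencing. A remainder below one percent is consistent with normal PCR and sequencing error.

3. A large deletion or primer site change could hide one allele and make the clone look homozygous, but the heterozygous marker shows that both amplified.

There is no need to resequence or subclone. Record the clone as homozygous for the intended edit, file both traces with the amplicon result, and freeze several early-passage vials after the usual mycoplasma test.

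Any spare effort is better spent on the assay controls. Include a second independent edited clone if one is available, and compare against unedited clones taken through the same process, since variation between clones is much more likely to affect the results than anything in this trace.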